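When you mutate a phosphorylation site to test its role in regulating an enzyme, you usually replace serine with alanine, expecting to block phosphorylation and leave basal activity intact. At Ser-505 of phospholipase D1 (PLD1), alanine abolishes basal lipase activity, although the evidence for this is anecdotal. An inactive mutant cannot tell you whether phosphorylation drives activation, because it would fail to respond either way. One guess is that residue 505 needs a polar side chain, but poor expression or an unintended second mutation could also explain the loss.

At this site, start with glutamine. Both S505A and S505Q block phosphorylation by AMP-activated protein kinase (AMPK). In HEK-293 cells, S505Q keeps basal activity similar to wild type and does not respond to 2-deoxyglucose or to glucose removal, which roughly doubles wild-type activity. In C2C12 muscle cells, it supports basal glucose uptake about as well as wild-type PLD1 but loses most of the increase on glucose deprivation. You can tell that your mutant is working when phosphorylation and stimulation are lost while basal activity remains.

Alanine is still the right default elsewhere. Even at Ser-558, which lies in the same PLD1 loop but is not an AMPK target, it leaves the enzyme active and responsive. At a new site, check basal activity before interpreting a lost response:

1. Sequence the whole alanine construct. Assay its unstimulated activity beside wild type and empty vector, with an expression blot, and compare vector-subtracted activities at matched expression.
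2. If independent clones are inactive despite normal expression, try glutamine first, assaying it alongside alanine in the same way. Whether glutamine preserves activity at other sites or in other enzymes isn't established.
3. Confirm that the substitution you keep blocks phosphorylation, then test its response to the stimulus.

For PLD1 Ser-505, use S505Q. At another site, choose by measured basal activity rather than side-chain similarity: keep alanine if it matches wild type, and switch to glutamine if alanine fails and glutamine preserves that activity.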